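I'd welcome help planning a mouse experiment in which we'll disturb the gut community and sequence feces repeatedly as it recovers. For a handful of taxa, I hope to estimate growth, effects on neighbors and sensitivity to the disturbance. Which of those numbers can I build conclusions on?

Measure total load before trusting growth. When load fluctuates widely, log-ratio Lotka-Volterra growth rates can stop matching an absolute fit altogether, while interactions and disturbance effects fare much better. So far, that is known from just one dataset of mice given antibiotics.

Calculate the variance of load divided by mean load. Near or above 1, a loose boundary, skip interpreting growth. Regardless of variance, build only on parameters that persist when you omit mice and adjust ridge penalties, and that match the absolute fit after subtracting its reference taxon's values.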